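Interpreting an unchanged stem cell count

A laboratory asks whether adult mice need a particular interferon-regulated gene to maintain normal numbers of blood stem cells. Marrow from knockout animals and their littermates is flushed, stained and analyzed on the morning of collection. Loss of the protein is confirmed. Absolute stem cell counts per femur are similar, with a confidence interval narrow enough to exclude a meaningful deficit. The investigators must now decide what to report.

Unchanged counts arise when a gene is unnecessary or when something covers for its loss. Culture in albumin-containing medium can hide interferon-linked requirements, possibly through cytokines released by differentiating cells, and negative results from such cultures need repeating in polyvinyl alcohol medium. These cells, however, were counted directly from the animal, so no growth medium shaped their numbers. The ordinary reading holds. Report the genotype difference with its confidence interval, and conclude that normal phenotypic stem cell numbers do not require the gene at steady state. Claims about repopulation would need transplantation.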